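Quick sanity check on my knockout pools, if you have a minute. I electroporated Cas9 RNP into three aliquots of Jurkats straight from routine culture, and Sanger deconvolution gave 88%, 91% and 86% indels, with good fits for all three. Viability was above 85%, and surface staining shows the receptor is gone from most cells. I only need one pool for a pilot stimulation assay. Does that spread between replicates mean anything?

No, that spread doesn't mean anything. Sanger deconvolution commonly varies by a few percentage points, so 86%, 88% and 91% are effectively the same result. With good fits, high viability and loss of surface receptor, you have three good pools.

Take the one with the smallest receptor-positive fraction by flow, since indel percentages include in-frame edits that may leave working protein. If staining is similar, use whichever is growing best and freeze the other two as backups.

For the pilot, a few things will help:

- Let the cells recover for about a week after electroporation, and stimulate them in log phase.
- Run unstimulated and stimulated samples of both the pool and control cells, ideally ones given a non-targeting RNP.
- Include a stimulus that bypasses the receptor, such as PMA and ionomycin for a T cell activation readout, to show that the pool can still respond.
- Stain an unstimulated sample on the day, because the remaining positive cells may explain a small residual response.

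There's no need to sort or clone before going ahead.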